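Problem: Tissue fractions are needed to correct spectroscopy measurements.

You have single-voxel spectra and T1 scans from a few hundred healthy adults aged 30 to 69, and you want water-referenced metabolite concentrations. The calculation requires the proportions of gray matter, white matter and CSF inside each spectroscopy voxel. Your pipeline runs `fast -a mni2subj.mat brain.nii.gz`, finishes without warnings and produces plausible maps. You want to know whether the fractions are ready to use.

The `-a` option appears without `-A`, which means FAST is starting from its standard MNI priors. Omitting `-P` does not make this harmless. Initialization alone can overstate white matter at the expense of gray, and since the tissues differ in water content, the error reaches your concentrations. Pooling these maps into study priors would pass some of it along.

Regenerate the fractions as follows.

1. Segment the bias-corrected, extracted brains in native space with all prior options removed.
2. Make a template for each age decade by repeated nonlinear registration and averaging.
3. Move the new partial volume maps into their template's space and take the mean for each tissue.
4. Register those means to each subject in that decade. Segment again with `-A` naming them, `-a` giving the transform and `-P` retaining them beyond initialization.

Do not rescale the old fractions, because no correction factor is established. Support is thinner at older ages, so compare held-out scans with manual labels, examining overlap and signed volume error for gray and white matter separately.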